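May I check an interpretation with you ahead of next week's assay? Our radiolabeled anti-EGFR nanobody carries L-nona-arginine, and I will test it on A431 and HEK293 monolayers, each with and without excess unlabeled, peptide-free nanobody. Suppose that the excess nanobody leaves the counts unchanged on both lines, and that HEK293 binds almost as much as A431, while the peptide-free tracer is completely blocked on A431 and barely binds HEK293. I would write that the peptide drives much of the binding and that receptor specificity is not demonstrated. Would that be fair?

Write exactly that if the counts come out as you describe. Nearly equal binding to the two lines, with no response to competition, gives no evidence of EGFR specificity. Your peptide-free tracer would show that the cells and blocker work, and its low binding to HEK293 would point to the peptide as the source of the extra signal.

More care is needed when a peptide conjugate does lose binding with blocker and someone credits that loss to the receptor. The L-penetratin version of an anti-EGFR nanobody is partly blocked even on nominally negative HEK293 monolayers, so its drop needs comparing with the drop on verified receptor-free cells. Your L-nona-arginine conjugate would have no drop on either line. There would be no blockable signal to misread and nothing to correct.

Plot total and blocked binding for both lines with their replicate scatter, and show the peptide-free tracer alongside. Keep the phrase "not demonstrated," which says just what those readings support, and submit the interpretation unchanged.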